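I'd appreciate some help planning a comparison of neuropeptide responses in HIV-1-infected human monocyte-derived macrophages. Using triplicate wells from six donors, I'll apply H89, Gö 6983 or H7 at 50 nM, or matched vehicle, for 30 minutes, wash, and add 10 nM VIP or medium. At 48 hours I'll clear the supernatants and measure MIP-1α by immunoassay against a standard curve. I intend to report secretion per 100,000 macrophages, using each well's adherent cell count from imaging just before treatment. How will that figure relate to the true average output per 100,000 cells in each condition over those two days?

Dividing accumulated secretion by a starting count works when the population stays nearly constant, and misleads in cultures that multiply or die during collection. Differentiated macrophages suit it well. They barely divide, adhere firmly through washing and resist HIV-induced death over two days. Counting each well also absorbs differences in plating and earlier losses.

Killing by the inhibitors would make surviving cells appear less productive. A 20% underestimate, however, would require losing about a fifth of the cells immediately, or roughly 40% steadily over the interval. A 30-minute exposure at 50 nM followed by washing is very unlikely to do that. H89 and H7 are ordinarily used on cells at micromolar concentrations, and Gö 6983 is routinely tolerated well above this dose.

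Macrophages can also take up some MIP-1α through their receptors, so the assay measures net release. That is the usual meaning of secreted output, and nothing here suggests uptake would differ enough to distort the comparison.

The figure should therefore closely approximate the true average net output per 100,000 cells in every condition, within counting and assay error. Multiply concentration by supernatant volume, divide by the starting count, multiply by 100,000, and report it as MIP-1α released over 48 hours.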